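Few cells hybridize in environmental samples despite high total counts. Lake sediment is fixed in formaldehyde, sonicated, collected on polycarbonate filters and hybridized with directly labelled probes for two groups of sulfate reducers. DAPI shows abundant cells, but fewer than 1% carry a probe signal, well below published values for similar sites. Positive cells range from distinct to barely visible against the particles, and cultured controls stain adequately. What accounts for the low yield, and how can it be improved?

The likeliest cause is low ribosome content. Slow-growing sediment cells bind too little directly labelled probe to stand out against autofluorescent particles. Signals that fade into the background fit this, and ribosome-rich cultures would not reveal the problem.

Switch to CARD-FISH with HRP-labelled probes. Embed filters in 0.1 to 0.2% low-melting agarose, permeabilize with 10 mg/ml lysozyme for an hour at 37°C, and quench endogenous peroxidases with 0.15% hydrogen peroxide in methanol for 30 minutes. Hybridize for two hours to overnight, then amplify with fluorescent tyramide for 15 to 30 minutes. Recheck the formamide concentration on your cultures, since the optimum can shift.

To confirm the cause first, run EUB338 I-III and NON338 on pieces of one filter. If EUB detects well under half the DAPI cells, sensitivity or permeability is limiting. Keep fixation to a few hours, since overfixation reduces probe entry. If EUB detects most cells brightly, your probes may miss the local sulfate reducers, so check coverage with SILVA TestProbe and add missing groups.

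If particles still obscure cells, dilute further or separate them on Nycodenz, checking recovery. Should counts remain low, dsrB qPCR or 16S sequencing will show whether these groups really are scarce. Check, too, whether the published values came from CARD-FISH.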